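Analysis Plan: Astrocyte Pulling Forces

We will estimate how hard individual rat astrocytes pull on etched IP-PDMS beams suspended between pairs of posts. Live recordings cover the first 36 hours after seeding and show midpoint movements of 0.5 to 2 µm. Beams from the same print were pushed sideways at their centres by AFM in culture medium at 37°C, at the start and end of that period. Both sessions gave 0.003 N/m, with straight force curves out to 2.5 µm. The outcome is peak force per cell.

We will multiply each cell's peak midpoint displacement by the measured stiffness, using F = kδ with k = 0.003 N/m. The recorded movements correspond to 1.5 to 6 nN.

This conversion goes wrong when stiffness is measured in air and applied to submerged beams, because immersion can leave slender IP-PDMS roughly six times less stiff. Our AFM readings were taken in warm medium, so they already describe the beams the astrocytes pulled on. No correction is needed. The readings also bracket the recording period and cover the full range of movement.

We will keep the measured value even if a bending formula or simulation gives a much lower one, as is expected of models that omit prestress. No large-deflection multiplier will be applied.

An event will qualify if a single cell loads the beam near its centre and the beam springs back after release. Contacts close to a post will be excluded, since the beam is stiffer there. We will report each cell's peak force, together with the mean and standard deviation.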